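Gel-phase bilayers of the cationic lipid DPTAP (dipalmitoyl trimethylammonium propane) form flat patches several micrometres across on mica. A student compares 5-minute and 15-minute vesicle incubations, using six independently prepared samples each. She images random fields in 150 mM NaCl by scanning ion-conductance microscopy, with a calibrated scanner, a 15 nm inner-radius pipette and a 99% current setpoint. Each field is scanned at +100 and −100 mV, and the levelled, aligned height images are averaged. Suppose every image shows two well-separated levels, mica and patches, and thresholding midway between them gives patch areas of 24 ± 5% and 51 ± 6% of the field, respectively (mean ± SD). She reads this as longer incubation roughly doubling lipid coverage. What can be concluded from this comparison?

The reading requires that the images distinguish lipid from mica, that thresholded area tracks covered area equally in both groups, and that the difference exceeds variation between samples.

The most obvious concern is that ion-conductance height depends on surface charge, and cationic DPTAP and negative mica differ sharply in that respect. The apparent step could therefore be substantially wrong, and the two biases need not give equal and opposite errors. Yet she uses height only to label each location as mica or patch. The stated separation of the levels in every image settles that concern, because stretching or shrinking the gap leaves the same plateaus above and below its midpoint.

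To alter coverage, an artefact would have to displace the outlines. A pipette of 15 nm inner radius resolves them to some tens of nanometres, whereas the patches span several micrometres. Enlarging a 3 µm patch by 50 nm all round increases its area by about 7%, nowhere near twofold, and both groups are imaged in the same way.

Variation between samples is also too small to account for the result. With random fields and six independent samples per incubation, the 27-point increase is more than eight times its standard error of about 3.2 points.

She can report that the longer incubation roughly doubles lipid coverage, from about 24% to about 51%. That conclusion concerns area and makes no use of the averaged height as a true bilayer thickness.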